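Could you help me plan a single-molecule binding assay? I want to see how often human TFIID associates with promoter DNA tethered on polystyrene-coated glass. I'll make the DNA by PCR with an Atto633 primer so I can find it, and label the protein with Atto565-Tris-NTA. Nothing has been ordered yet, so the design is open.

Make the Atto633 removable. It appears to attract TFIID bearing your label, and those encounters would pass as promoter binding. Background taken from DNA-free areas only accounts for the surface.

Include a unique restriction site, such as NdeI, in the dye primer, placed to release roughly ten nucleotides. Attach the DNA by its other end so the promoter stays behind. Image and store the DNA positions, run the digest in the chamber, and rinse out the fragments. Add TFIID last, and count its arrivals at the stored positions.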